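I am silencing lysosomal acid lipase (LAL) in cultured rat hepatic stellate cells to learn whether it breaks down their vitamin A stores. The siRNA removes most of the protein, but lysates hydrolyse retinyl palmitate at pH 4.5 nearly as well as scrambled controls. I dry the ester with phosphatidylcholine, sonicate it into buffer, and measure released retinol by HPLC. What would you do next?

Most people would raise the siRNA dose, but your protein is already largely gone. Rebuild the substrate first. A surface of pure phosphatidylcholine (PC) lacks the negative charge that activates LAL, so your controls probably understate it. Any acid lipases that work without that charge will weigh more heavily in both readings.

Split each lysate between two emulsions with identical retinyl palmitate concentrations. Give one 45 µM PC, and the other 45 µM PC/phosphatidylinositol (3:1 molar) plus 17 µM bis(monoacylglycero)phosphate. Incubate 50 µg protein for an hour at 37 °C and pH 4.5, with equal detergent in every tube. Include vehicle, 20 µM Lalistat 2 and 20 µM orlistat conditions.

Judge the knockdown by vehicle minus Lalistat on the charged emulsion, where the deficit should be clearer. List the resistant rate separately in absolute units, and check that orlistat removes most activity. The PC tubes are useful for following the other enzymes.

The evidence for masking is narrow and comes from mouse liver, so this comparison must tell you its size in rat cells.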